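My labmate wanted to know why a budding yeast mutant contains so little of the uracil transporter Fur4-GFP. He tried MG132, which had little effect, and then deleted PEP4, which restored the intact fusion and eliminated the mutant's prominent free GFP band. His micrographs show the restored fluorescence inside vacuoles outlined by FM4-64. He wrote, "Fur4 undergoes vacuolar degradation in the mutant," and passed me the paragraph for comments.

His sentence is supported and should stay. Recovery after PEP4 deletion can mislead when abundance is the only evidence, or when the recovered protein sits in the cytoplasm. The concern is greatest for soluble proteins under nutrient control, because disabling vacuolar proteolysis might remove the signal that destabilizes them without their ever entering the organelle.

The deciding observation here is that the restored Fur4-GFP lies within the FM4-64 rings. That dye marks the vacuolar membrane, so the transporter has reached the interior and survives there when digestion is blocked. Protection from degradation somewhere else would have left it outside those rings.

The blot agrees with the images. GFP withstands vacuolar proteases better than the transporter attached to it, so digestion leaves a fragment of about 27 kDa. His mutant makes that fragment only when Pep4 is present. He thus has rescue, accumulation in the vacuole and Pep4-dependent cleavage, all for a membrane protein that normally travels there by endocytosis.

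I would tell him to place the micrographs beside the blot and submit the paragraph as written. This conclusion needs no further work on nutrient signaling.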